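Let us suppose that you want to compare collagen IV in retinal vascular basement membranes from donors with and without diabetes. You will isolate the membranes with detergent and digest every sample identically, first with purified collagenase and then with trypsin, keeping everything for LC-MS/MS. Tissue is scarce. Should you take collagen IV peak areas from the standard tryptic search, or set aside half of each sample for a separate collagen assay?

The usual instinct is to split the sample, on the assumption that collagenase erases the collagen signal, but that assumption is wrong here. In whole digests of these membranes, collagen IV remains one of the leading proteins by peak area.

So add up its chains and divide by the total matrix signal. Check that share and the chain ratio in pilot replicates. The share may understate content, and absolute amounts would require standards. You only want to compare identically prepared samples, however, so once the pilot confirms a strong signal, use the standard search.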